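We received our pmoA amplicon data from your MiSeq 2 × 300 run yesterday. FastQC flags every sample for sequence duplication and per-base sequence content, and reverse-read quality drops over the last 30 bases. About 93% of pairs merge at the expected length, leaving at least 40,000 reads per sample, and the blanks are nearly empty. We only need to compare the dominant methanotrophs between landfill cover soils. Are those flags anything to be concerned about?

No, those flags are expected for amplicons, and your data look well suited to comparing dominant methanotrophs. FastQC assumes a random genomic library, so it objects when thousands of reads come from the same stretch of one gene.

- Duplication is high because abundant pmoA variants are sequenced many times. Don't remove duplicates, as those counts are your abundance data.
- Base composition is uneven because the reads start at the same position and share conserved sequence.
- The drop at the end of the reverse reads is normal for 2 × 300 chemistry, and 93% merging shows it is costing you little.

With nearly empty blanks and at least 40,000 reads per sample, there is no reason to resequence. I'd proceed as follows:

- Remove the primers with cutadapt, then run the unmerged reads through DADA2, starting with maxEE = c(2, 2). Trim about 30 bases from the reverse reads, provided that leaves at least 20 bases of overlap. If you prefer to use the merged reads, filtering at one expected error and denoising in VSEARCH also works well.
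- Remove chimeras, and check that the abundant variants translate without stop codons or frameshifts.
- Classify against a dedicated pmoA reference, such as the database from Yang and colleagues (2016), reporting genera or named lineages.
- Compare relative abundances with bar charts and Bray-Curtis distances, adding PERMANOVA if you have replicate soil samples.

If you used A189f with A682r, look out for amoA from ammonia oxidizers, which that pair also amplifies, and set those reads aside before calculating percentages. Any pmoA survey will also miss Methylocella and Methyloferula, which lack the gene. Finally, these data give proportions, so add pmoA qPCR if you want to say that one cover soil holds more methanotrophs than another.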